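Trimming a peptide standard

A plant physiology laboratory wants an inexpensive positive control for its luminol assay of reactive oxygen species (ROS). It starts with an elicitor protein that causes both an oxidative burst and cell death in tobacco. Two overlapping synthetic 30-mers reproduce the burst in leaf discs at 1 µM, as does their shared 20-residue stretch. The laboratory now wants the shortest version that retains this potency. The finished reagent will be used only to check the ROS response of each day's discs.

Synthetic peptides suit this job. They can mislead when the readout is cell death, because a segment that fails to kill as a free peptide may kill when fused to a carrier protein. Here, however, only ROS matters, and the free core already triggers it.

Order stepwise truncations from each end, test them at 1 µM, and retest negatives at 10 µM. Compare half-maximal concentrations and choose the shortest peptide that retains the core's potency. Report it as the minimum for peptide-triggered ROS, together with the dose used.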